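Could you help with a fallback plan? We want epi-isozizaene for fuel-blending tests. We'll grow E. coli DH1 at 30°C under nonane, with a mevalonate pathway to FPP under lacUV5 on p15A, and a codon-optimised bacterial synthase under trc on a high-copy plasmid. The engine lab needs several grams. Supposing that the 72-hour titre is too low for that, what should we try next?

Most people would blame rare codons, but your gene is already optimised. I would look at the way you have installed a whole supply line and left one enzyme to use everything it delivers. When the final step of such a line can't keep pace, its substrate accumulates. If that substrate also inhibits an earlier step, the supply slows too, so a shortage at the end can pass for a shortage at the beginning.

Your final step is the synthase, and the FPP it leaves behind inhibits mevalonate kinase. A poor titre might tempt you to strengthen the upstream genes, which would probably add burden and little fuel.

Try making more synthase first, because trc can provide too little even from a high-copy plasmid. Put the synthase alone under T7 on a ColE1-type plasmid, and move to DH1(DE3), since plain DH1 lacks T7 RNA polymerase. Leave the upstream plasmid at its present moderate expression. For this enzyme, expect roughly three times the titre, probably through both faster cyclisation and relief of the feedback.

Run the trc construct alongside it in the same DE3 host, try several IPTG levels, and sample at 24, 48 and 72 hours. Settle the promoter that way before you adjust the medium or scale up for the engine lab.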